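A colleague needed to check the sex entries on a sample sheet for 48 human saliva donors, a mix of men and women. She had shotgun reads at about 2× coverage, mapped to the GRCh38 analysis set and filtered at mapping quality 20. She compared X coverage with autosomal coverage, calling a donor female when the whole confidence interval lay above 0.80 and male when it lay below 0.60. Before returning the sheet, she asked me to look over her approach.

Read counts track chromosome copy number, so two X chromosomes should give about the same coverage as the autosomes, and one should give half. The ratio, Rx, should therefore be near 1.0 in females and 0.5 in males, provided that reads map comparably well to the X and the autosomes.

That condition can fail. In sheep mapped to Oar_v4.0, expect females near 0.74 and males near 0.42, possibly because the assembly is incomplete. Human cutoffs then leave typical ewes unassigned, and new ones must be placed between the observed clusters.

My colleague, however, mapped human reads to a well-assembled human reference. This is the setting that the conventional cutoffs were made for, and her choice is right. The work should go ahead as usual:

1. Divide each chromosome's mapped read count by its length.
2. Divide the X value by each of the 22 autosomal values, and average these ratios to obtain Rx.
3. Calculate the standard error (SE) as the standard deviation of the ratios divided by √22.
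4. Plot Rx for all donors as a routine check, looking for two groups near 1.0 and 0.5.
5. Call XX when Rx − 1.96 × SE exceeds 0.80 and XY when Rx + 1.96 × SE is below 0.60. Leave everyone else undetermined.
6. Compare the calls with the sample sheet.

A confident call that contradicts the sheet should prompt a check for a clerical error or swapped tube. A donor lying outside both groups deserves a closer look for mixed DNA or a sex chromosome difference. Neither would be a reason to move the cutoffs for the whole batch.

My review is that her thresholds need no recalibration. She can return the sheet with any such cases flagged.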